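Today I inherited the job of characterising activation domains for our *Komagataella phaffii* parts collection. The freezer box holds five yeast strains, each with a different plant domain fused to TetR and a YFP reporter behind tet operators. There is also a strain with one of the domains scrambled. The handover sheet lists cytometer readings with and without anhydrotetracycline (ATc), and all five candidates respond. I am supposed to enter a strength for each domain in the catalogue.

I should build a strain with unfused TetR before entering any strengths. ATc takes the whole fusion off the operators, so the readings I have cannot separate the plant domain from its carrier. In *Plasmodium berghei*, the carrier can account for essentially the whole signal. That is known for one reporter design and the mechanism is unexplained, so our yeast may have no such baseline. Measuring it is how I find out.

Could the scramble save me the cloning? No, because a shuffled domain can still activate. It only tells me whether residue order matters.

I need single copies at one locus, with identical promoters and reporter, and a blot showing similar TetR levels. I will run every strain and wild type at the same growth phase, with and without ATc.

The catalogue value will be (fusion − wild type) / (TetR-only − wild type), using untreated means. If TetR-only barely clears autofluorescence, I will list fusion minus TetR-only instead. Only domains that significantly beat TetR-only across independent experiments get marked active. Repression goes in its own column.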